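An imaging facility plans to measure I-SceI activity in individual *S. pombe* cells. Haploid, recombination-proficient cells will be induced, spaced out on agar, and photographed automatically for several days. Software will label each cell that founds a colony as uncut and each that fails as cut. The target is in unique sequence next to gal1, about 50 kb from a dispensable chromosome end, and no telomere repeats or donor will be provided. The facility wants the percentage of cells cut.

**1. Will the software's labels be right?**

No. Nearly every cell cut at this site survives to form a colony, so most cut cells will be labeled uncut. Following cells individually still measures survival, and an efficient enzyme will appear almost inactive.

**2. Why doesn't a unique target with no donor guarantee death?**

Repair need not stay at the target. Survivors lack about 20 kb on the inward side and have a DUF999 repeat there joined to another copy. This recombination is the probable source of the high survival, though it remains open whether the chromosome gains a new end or keeps its own by annealing repeats.

**3. How should the facility change the assay?**

It should move the target to the lys1 5′ UTR, 10 kb from the chromosome I centromere, where cutting greatly reduces survival. An anhydrotetracycline-inducible enzyme needs 9 μM inducer. The facility should image uninduced, no-enzyme and no-site controls too. Because around a quarter of cells can still form colonies, it should calibrate colony failure against cutting on a Southern blot and report percentages from that calibration.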